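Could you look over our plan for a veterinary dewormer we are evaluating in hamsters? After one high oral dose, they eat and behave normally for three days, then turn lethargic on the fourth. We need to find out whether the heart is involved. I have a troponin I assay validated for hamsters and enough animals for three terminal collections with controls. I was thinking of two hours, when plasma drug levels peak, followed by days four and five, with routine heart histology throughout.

I would move your collections to 6–8, 24 and 48 hours. Troponin can be high in animals that are behaving normally, then back at baseline when they become lethargic, although the damage remains. Your first bleed could precede that rise, and both later ones could follow it.

Keep both 24 and 48 hours, because some labs see troponin fall after about 36 hours while others find it elevated for longer. These timings rest on limited work with an injected protein in other species, so check them for an oral drug in hamsters. If more animals become available, try 2, 6, 12, 24, 36, 48 and 72 hours within your humane endpoints. Then retain the earliest clear rise and a later point that is still high.

Bleed a vehicle group identically at every time, preferably without puncturing the heart. Routine histology can miss this injury, so put some ventricle into glutaraldehyde for electron microscopy, including tissue from any hamster euthanized for illness. A day-four bleed is your lowest priority, as a normal value then would not clear the drug.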